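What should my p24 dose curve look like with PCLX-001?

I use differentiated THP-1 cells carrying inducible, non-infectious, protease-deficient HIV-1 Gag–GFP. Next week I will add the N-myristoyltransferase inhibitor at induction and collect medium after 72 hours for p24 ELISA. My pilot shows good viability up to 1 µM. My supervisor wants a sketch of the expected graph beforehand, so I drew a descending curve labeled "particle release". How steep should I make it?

Best answer: Draw it rising, perhaps to about threefold over vehicle, and relabel it "total supernatant p24". Add a second curve for particles, falling toward undetectable. Without myristate, Gag assembles poorly but apparently still leaves the cell in soluble form, and your ELISA counts that too.

To get both curves:

1. Confirm that your tolerated doses reduce incorporation of a clickable myristate analog. Recheck viability at harvest, because dying cells leak Gag.
2. Clear the medium at 3,000 g for 10 minutes and reserve an ELISA aliquot.
3. Spin the remainder through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal proportions of each pellet for Gag, alongside lysates.
4. Divide each treated value by its matched vehicle value.

The pellet is your particle measurement. More total p24 with less pelleted Gag and steady cellular Gag points to blocked assembly with soluble release.

The size of the rise rests on one engineered line, and the soluble pool is inferred. You can check it by assaying the layer above the cushion.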